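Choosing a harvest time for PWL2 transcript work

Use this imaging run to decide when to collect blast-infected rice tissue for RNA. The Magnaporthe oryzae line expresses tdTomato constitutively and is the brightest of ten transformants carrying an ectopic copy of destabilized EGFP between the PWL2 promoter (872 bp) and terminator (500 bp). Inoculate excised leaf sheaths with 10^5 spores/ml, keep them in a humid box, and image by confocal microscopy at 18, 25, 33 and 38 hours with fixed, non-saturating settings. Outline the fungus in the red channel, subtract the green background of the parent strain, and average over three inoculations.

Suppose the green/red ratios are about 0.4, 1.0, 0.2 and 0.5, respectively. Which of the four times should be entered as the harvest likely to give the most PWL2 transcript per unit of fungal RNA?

We are using protein to time a transcript, so let's first size the delay. EGFP matures in roughly half an hour, and destabilized versions typically have half-lives of a couple of hours. Green should therefore trail the mRNA by roughly two to three hours, against sampling gaps of five to eight. The fivefold fall between 25 and 33 hours supports this, since the ratio halves about every 3.5 hours even with any continuing synthesis. The true peak could be slightly before 25 hours, and transcript may be climbing again at 38, but it would need a steep late surge to overturn a twofold lead.

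Next, could an ectopic copy in the brightest transformant keep different time from the native gene? Insertion site and copy number mostly change amplitude, which cancels when we compare one line with itself without saturating the detector. To change our choice, they would have to distort one stage against another by twofold or more. That is unlikely, especially as the rise, fall and recovery fit an effector expressed during first-cell invasion and again on entry into neighbouring cells.

Dividing by red gives us a reasonable stand-in for expression per unit of fungus, so we enter 25 hours, using the same sheath inoculation conditions.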